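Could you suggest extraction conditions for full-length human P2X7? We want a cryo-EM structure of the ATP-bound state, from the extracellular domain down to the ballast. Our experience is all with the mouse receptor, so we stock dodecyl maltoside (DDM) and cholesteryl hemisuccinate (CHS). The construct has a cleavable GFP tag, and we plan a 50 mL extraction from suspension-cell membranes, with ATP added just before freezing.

Since you're changing species, be careful about what you carry over. A familiar recipe reflects the needs of its original subject, and can make a different one seem defective. Plant biologists meet this when they test poppies in Arabidopsis medium: its sucrose can mask the growth response to an immune trigger, although the Arabidopsis control works perfectly.

For you, the ingredient to watch happens to be CHS. Mouse P2X7 is fine with 8 mM, but the human receptor then gives weak or missing cytoplasmic density. The rest of the map looks normal, so you might even conclude that ATP loosens the ballast. Why the human protein needs more sterol isn't settled.

Solubilize in 40 mM DDM with about 17 mM CHS, a level that works but hasn't been optimized. You'll need 1.02 g DDM and 517 mg CHS Tris salt, sonicated until dissolved. Standard 5:1 and 10:1 premixes won't supply enough. Mix for 90 minutes and spin at 186,000 × g for an hour, both at 4 °C. The increase applies only to extraction, so use 1 mM DDM with 0.2 mM CHS for the affinity step. Judge the preparation by the share of particles that show cytoplasmic density in an early 3D classification.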